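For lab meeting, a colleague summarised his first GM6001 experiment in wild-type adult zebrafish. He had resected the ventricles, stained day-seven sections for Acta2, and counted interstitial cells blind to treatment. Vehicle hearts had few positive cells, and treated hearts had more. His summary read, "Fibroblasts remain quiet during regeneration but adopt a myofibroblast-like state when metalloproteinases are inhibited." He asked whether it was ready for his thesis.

Neither half of that sentence follows from the stain. Sparse Acta2 does not mean quiet fibroblasts, because in regenerating resected hearts they expand and upregulate postnb and fn1a/b while acta2 shows no detectable increase. Nor does "myofibroblast-like" rescue the second half, since the Acta2+ cells that accumulate with GM6001 do not express a col1a2 fibroblast reporter. He should state that caveat and claim only an increase in interstitial Acta2+ cells of unknown identity.

To learn about fibroblasts, he needs to label them. He should combine a tcf21 or col1a2 reporter with Acta2, nuclear and fli1a labels, sampling uninjured fish and both arms at three and seven days. After setting aside vessel-associated cells, he should score some 650 cells per heart and find the proportion of Acta2+ cells that are reporter-positive. It will probably be negligible, but the supporting evidence is limited, so a second fibroblast marker should confirm it. His activation claim should then rest on fibroblast numbers and their postnb and fn1a/b levels.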